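A test that waits for one particular consequence of harm will miss harm that has other consequences.

Toxicologists growing kidney tubules on chips watch the outflow for an injury protein, KIM-1. To appear there, it must be both made and shed. Some compounds kill the cells without raising it, possibly by reducing shedding, so dead cells have to be counted directly.

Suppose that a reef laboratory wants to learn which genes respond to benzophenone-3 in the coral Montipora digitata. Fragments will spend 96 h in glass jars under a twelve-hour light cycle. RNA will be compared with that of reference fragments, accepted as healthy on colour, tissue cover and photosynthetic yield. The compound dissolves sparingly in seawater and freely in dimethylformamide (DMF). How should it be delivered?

Those health criteria, like KIM-1, register only certain outcomes of stress. Reference corals given DMF could satisfy them all and still be a stressed baseline. For reasons unknown, this species can eject its digestive filaments below the conventional 100 µL/L, while the criteria stay normal at fifteen times that dose. Whether this would distort the gene list is untested.

Unlike the kidney case, the hidden stress comes from something that can be left out. Stir excess compound in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour, dilute the central 80%, and measure the concentrations. If DMF is unavoidable, aim for 6 µL/L or less and score filament ejection against seawater controls before extracting RNA.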